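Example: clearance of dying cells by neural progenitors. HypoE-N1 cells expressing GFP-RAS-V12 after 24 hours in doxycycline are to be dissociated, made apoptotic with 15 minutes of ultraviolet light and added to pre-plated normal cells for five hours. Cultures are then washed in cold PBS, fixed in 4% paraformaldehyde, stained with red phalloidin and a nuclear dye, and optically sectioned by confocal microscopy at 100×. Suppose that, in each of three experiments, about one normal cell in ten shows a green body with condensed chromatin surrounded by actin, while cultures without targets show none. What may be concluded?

The first question is whether the green bodies are inside the normal cells. Dying cells are sticky, and some will remain above or beneath the monolayer despite washing. Cultures without targets cannot correct for this, because they have nothing to stick. In a flat image that would be serious, but these cultures are optically sectioned. A 100× confocal objective resolves roughly 0.5 to 1 µm in depth, while a body containing condensed chromatin is typically several micrometres across. A surface passenger should therefore be distinguishable from an enclosed one, and nearly every positive would have to be misread for overlap to explain the finding.

A related concern is that phalloidin also stains the target's own actin, so a thin red rim alone need not belong to the host. The same stacks address this, since an engulfed body lies within the host's outline, with surrounding actin continuous with that of the host, whereas an attached corpse has a separate outline. Open cups should be scored as engulfment in progress. Ambiguous profiles may trim the percentage, but are unlikely to remove it.

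The added cultures also receive debris and ultraviolet-exposed medium, which might make some normal cells die or autofluoresce. However, that would hardly produce discrete GFP-bright bodies containing condensed chromatin within otherwise intact cells. Together with the negative target-free cultures, the label identifies the added cells as their source.

It may be concluded that normal HypoE-N1 cells can engulf ultraviolet-killed RAS-V12 cells or their fragments, with about one in ten showing uptake at five hours under these conditions. This is a snapshot and may underestimate cumulative uptake, because GFP fades in acidic compartments. The experiment does not establish complete digestion, a preference for mutant over normal corpses, or that engulfment kills living mutant neighbours.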